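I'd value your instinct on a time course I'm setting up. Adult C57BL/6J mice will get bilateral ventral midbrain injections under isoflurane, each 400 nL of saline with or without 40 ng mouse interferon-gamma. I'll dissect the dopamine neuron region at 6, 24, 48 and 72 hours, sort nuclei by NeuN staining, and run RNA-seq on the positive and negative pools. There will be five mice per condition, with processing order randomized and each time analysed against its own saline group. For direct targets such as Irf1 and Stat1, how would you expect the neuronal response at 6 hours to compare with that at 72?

I'd expect strong induction at 6 hours and a much weaker response by 72. STAT1 activates these genes within hours, and nuclear RNA tracks transcription closely. As the single bolus clears and SOCS1 feedback builds, Irf1 should fall furthest, while Stat1 may linger because it reinforces its own expression.

That is a high local concentration, so could injury explain the decline? It would have to remove or disable much of the responding population within three days, which seems unlikely after one pulse. You're also measuring recovered NeuN-positive nuclei, many of them non-dopaminergic, so losing some dopamine neurons wouldn't reverse the pattern. Your time-matched saline groups cover the needle damage.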